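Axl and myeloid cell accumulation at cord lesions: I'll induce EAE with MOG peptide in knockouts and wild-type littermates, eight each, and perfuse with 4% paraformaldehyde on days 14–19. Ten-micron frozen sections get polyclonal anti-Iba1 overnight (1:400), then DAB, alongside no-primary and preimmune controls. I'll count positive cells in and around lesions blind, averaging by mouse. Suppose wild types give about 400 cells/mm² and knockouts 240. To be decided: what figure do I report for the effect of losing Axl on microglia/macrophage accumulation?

I start with a difference of 160 cells/mm² against a wild-type density of 400, and ask whether fewer stained cells really means fewer cells.

My first thought is that losing Axl might lower Iba1 itself, which no-primary and preimmune controls would not reveal. To produce this gap, though, about two in five myeloid cells would have to fall below detection. Iba1 is abundant in microglia and macrophages and tends to rise with activation, while overnight incubation with a polyclonal antibody followed by DAB is a sensitive method. A moderate drop in expression would give paler cells that I would still count. I also know of no reason for Iba1 expression to depend strongly on Axl, whose signalling generally restrains inflammatory activation. Unless knockout sections show many barely visible cells, I consider this an unlikely explanation.

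I also wonder about sampling, because lesions change between days 14 and 19 and density depends on where I draw their borders. To create a 40% gap, the genotypes would need to be collected at systematically different stages or outlined quite differently. With comparable collection days and one blind rule for the lesion and its margin, I would expect mostly added scatter. I would give lesion area and clinical scores alongside, since larger lesions can contain as many cells in total at a lower density.

I would report about 40% lower density of Iba1-positive microglia/macrophages in and around lesions in Axl knockouts, 240 versus 400 cells/mm², with a confidence interval based on the eight mice per genotype. That supports reduced local accumulation when Axl is lost. I would keep the combined label, since Iba1 marks both resident microglia and infiltrating macrophages, and leave open whether recruitment, proliferation or survival accounts for the difference.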